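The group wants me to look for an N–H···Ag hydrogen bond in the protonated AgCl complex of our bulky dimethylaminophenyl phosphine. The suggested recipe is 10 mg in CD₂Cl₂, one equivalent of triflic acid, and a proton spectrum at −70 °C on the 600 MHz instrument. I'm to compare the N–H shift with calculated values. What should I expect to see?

I'm proposing to study a delicate contact with a metal that is itself only loosely anchored. Whenever such a metal can settle out as a salt, that exit competes with the reaction I want, and acid helps it along by occupying the abandoned donor.

Here silver leaves as AgCl, and with triflic acid cooling doesn't stop it. So I expect phosphonium salt, with a P–H doublet near 6.6 ppm and a decoupled ³¹P singlet. Finding no hydrogen bond would mean nothing, because the intended acceptor would be lying at the bottom of the tube. HBF₄ is untested, but I'd probably fare no better.

HCl keeps silver on phosphorus, seemingly by supplying the chloride for an ammonium/P–AgCl₂⁻ zwitterion. That should give me an N–H near 10 ppm, although the shift can't distinguish contact with silver from contact with chloride.

I'll use one equivalent of 4 M HCl in dioxane, 0.25 µL per µmol, added over dry ice. After acquiring at −70 °C, I'll confirm attachment by warming to −60 °C and then −50 °C for the broad Ag–P doublet, about 485 Hz with protons decoupled. I'll stop there, just below decomposition.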